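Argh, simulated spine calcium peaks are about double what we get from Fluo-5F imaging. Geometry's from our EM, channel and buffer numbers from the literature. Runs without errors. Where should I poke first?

First check whether the model contains the Fluo-5F. The dye is a substantial buffer: with a Kd of roughly 2 µM, 300 µM adds a binding ratio near 150, against an endogenous value of about 20 in CA1 spines. Even partial loading could halve the peak.

I'd work through these in order.

1. The dye is missing, or you're comparing different quantities. Add it as a mobile buffer at your experimental concentration, along with any pipette EGTA. Convert bound dye to fluorescence, then apply your experimental sampling, filtering and calibration, averaging over the whole head. If the peak falls and the decay lengthens to match, you're done.
2. The imaging calibration reads low. Measure saturated green over red in your internal solution at recording temperature, and use a Kd for those conditions, since a twofold Kd error gives a twofold calcium error. A linear conversion also underestimates peaks that approach the Kd.
3. The simulated influx is too large. Literature channel densities easily vary twofold. Check external calcium, temperature, the voltage waveform and magnesium block. Calcium should carry only about 10% of NMDA current, and converting current to flux needs division by 2F. Using F alone gives exactly double the influx.
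4. The volumes differ. Fixation and dehydration can shrink spine heads while sparing PSDs, concentrating the same synaptic influx. For immersion-fixed cortical slices, try multiplying head volume by 1.81 (diameter by 1.22), leaving PSDs and necks unchanged. This shrinkage is uncertain and may not apply after perfusion, so check heads and PSDs separately against matched high-pressure frozen tissue before adopting a correction. Imaging also favours large spines, so compare heads of similar size.
5. The trials are averaged differently. For synaptic stimulation, including release failures lowers the measured mean, whereas the model may release every time.

The quickest discriminator is to overlay the traces normalised to their peaks. A faster simulated decay points to missing buffer, while matching shapes point to calibration, influx or averaging.

If the gap survives, image at two or three dye concentrations and plot inverse peak amplitude against added binding ratio. Extrapolating to zero dye gives you an independent target before you retune any channels.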